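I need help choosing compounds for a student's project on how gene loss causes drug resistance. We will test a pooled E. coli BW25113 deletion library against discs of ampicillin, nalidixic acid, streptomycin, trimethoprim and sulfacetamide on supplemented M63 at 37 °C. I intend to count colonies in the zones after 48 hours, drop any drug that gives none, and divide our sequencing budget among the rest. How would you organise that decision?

Postpone the decision on sulfacetamide until day seven. Under your conditions, mutants resistant to it are slow to form colonies inside the zone. Your rule could eliminate it, along with its resistance genes, simply because you looked too soon. The other four drugs, trimethoprim included, can be judged at 48 hours.

Set up parent-only plates for every drug, matching the library plates in lawn density and layout. Score the four faster drugs on day two, but hold back sulfacetamide's share of the budget even if its zones are bare. Keep its library and parent plates at 37 °C for the whole week, wrapped against drying, and use the parent to assess background. Pick candidates then, and give their disc retests a week as well.

Experience shows that this wait yields resistant deletions. I cannot tell you how many more than an earlier reading would, because the advice comes without that direct comparison. Fund sulfacetamide sequencing if its candidates pass the retest, and drop it for lack of colonies only if the zones are still empty after seven days.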